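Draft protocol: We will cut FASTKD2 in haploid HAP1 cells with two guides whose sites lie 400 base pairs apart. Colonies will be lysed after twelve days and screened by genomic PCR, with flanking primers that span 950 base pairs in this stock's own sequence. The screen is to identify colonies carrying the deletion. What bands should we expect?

Comments: This removes a gene without asking whether it is active. That matters whenever function is inferred, because deleting a silent gene changes nothing and makes it seem unnecessary. HAP1 can lack FASTKD2 expression, with results varying by laboratory, so any functional claim requires checking the stock's FASTK family against expressing cells, and rechecking after editing.

This screen, however, asks only about the length of DNA. A silent locus and an active one give the same product sizes, so proceed as drafted.

1. Amplify each lysate, with parental DNA and a no-template control.
2. Expect 950 base pairs without the deletion and about 550 with it.
3. Keep colonies showing only the shorter band, and sequence the junction.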